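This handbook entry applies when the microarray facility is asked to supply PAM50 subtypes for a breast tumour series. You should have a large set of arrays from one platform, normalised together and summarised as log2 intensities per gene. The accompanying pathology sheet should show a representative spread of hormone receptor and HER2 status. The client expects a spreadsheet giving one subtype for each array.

Centre the final calls on the unweighted average of subtype means.

1. Obtain draft calls using medians from 100 or more random arrays, 60% oestrogen receptor positive. Do not deliver these, because near ties make 5% or more vary between draws.
2. Compute gene means per draft subtype over every array, which dilutes the draw's influence.
3. Average these means equally, so abundant subtypes get no extra weight.
4. Subtract the result from the original intensities and reclassify, which should cut switching severalfold.
5. Compare ten complete reruns, since arrays may remain less stable than sequencing.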